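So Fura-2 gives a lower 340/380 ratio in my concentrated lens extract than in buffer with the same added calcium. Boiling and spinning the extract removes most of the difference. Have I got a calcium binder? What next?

Possibly, but my first bet is that the concentrated protein is interfering with Fura-2. Proteins bind the dye, altering its spectrum and weakening its apparent calcium affinity. Lens extract can also absorb and scatter more at 340 than at 380 nm, lowering the ratio. Real binding is plausible, since beta and gamma crystallins can bind calcium weakly, but boiling and spinning could remove any of these effects.

First, calibrate the dye in extract, boiled extract and buffer at matched pH, ionic strength and temperature. Use about 1 µM Fura-2 salt and subtract a dye-free blank for each at both wavelengths, because lens autofluorescence can be substantial. Measure the minimum ratio with 5 mM pH-adjusted EGTA and the maximum in a separate aliquot with 1 to 2 mM calcium, checking that more raises it no further. Shifted endpoints mean your buffer calibration doesn't apply, although matching ones don't exclude a change in dye affinity. Also measure absorbance at 340 and 380 nm, and dilute or shorten the path if either exceeds about 0.1.

The most useful test is to separate the protein before adding dye. Equilibrate extract with calcium, spin 10 to 20% of the volume through a rinsed 3 kDa filter, and measure calcium in the filtrate, ideally by ICP or atomic absorption. Run buffer with the same calcium to check filter losses, and measure total calcium in the extract, which brings its own. Filtrate calcium well below that total supports binding, while similar values point to a dye artefact. Equilibrium dialysis is the fallback if the filter clogs.

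If binding holds up, titrate calcium at two or three protein concentrations to estimate affinity and capacity, then follow the activity through size exclusion. Express it per milligram of protein, which helps distinguish an enriched, specific binder from weak binding by a great deal of crystallin.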